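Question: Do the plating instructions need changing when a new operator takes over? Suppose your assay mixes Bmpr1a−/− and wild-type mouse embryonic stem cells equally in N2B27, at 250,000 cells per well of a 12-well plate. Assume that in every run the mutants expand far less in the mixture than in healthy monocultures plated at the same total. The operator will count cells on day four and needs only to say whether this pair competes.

Answer: No change is needed. Heavy plating becomes a concern when these mutants seem to escape, since crowding can weaken their elimination. That trend is not the same in every laboratory, and an apparent escape would call for checking a range of densities with matching monocultures. Your assay already detects elimination reproducibly against healthy controls at the same density. It might understate the strength, but the operator needs only a yes or no. Keep plating 250,000 cells, and score lower mutant fold expansion in mixture than in monoculture as competition.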